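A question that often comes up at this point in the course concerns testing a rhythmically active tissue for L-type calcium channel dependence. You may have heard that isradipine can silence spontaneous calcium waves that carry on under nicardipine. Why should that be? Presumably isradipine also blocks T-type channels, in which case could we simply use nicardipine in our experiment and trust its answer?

Trusting one blocker is customary, but it lets the bottle decide. In isolated mouse renal pelvis, at 1 µM, isradipine abolishes detectable waves, while nicardipine largely preserves their frequency and propagation. Your T-type explanation is plausible, but it has rivals: the waves might rely on Cav1.3 rather than Cav1.2, or nicardipine might just block L-type channels less completely. Even sensitivity to the T-type blocker TTA-A2 cannot establish what isradipine hits. So run all three drugs and vehicle across concentrations in separate preparations. If the dihydropyridines part company, we report each drug's effect and name no channel.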